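Dear colleague,

The ADH2 promoter is used to switch on production in yeast as glucose runs out. It is strong in cells grown on ethanol, yet weak when minimal-medium cultures finish their glucose and turn to ethanol they made themselves, possibly because protein synthesis is limited by then.

Azide offers another example. Added straight to growing yeast, it slows the movement of chromatin far more than it does after a sugar-free wash, probably through stronger acidification inside the cells. In each case, the route to a condition helps determine the response to it. Keep that in mind for your replicates.

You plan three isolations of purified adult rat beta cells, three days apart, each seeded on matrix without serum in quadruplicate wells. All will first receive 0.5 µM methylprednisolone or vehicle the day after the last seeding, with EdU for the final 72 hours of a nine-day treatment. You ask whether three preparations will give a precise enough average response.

Your preparations reach that shared dose by different routes, being seven, four and one days old. Their time in the incubator is the counterpart of the yeast's earlier food or wash, though no common mechanism is implied. The oldest will probably lower your mean and inflate what you take for variation between animals.

These cells respond to glucocorticoids begun by day 3, but can be unresponsive by day 6 while fully healthy by viability staining. The cause is unknown, and day 4 is untested. More replicates won't repair this. Dose each preparation on its own day 1, renew every three days, and label on its days 9–12. Extending treatment is safe for the response, which lasts about two weeks. Then use the spread among those preparations to decide whether you need more.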